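Gradient centrifugation is meant to separate single ribosomes from pairs. Yet in some bacteria, the single fraction contains abundant pairs when examined after dialysis, probably because ribosomes carrying a pairing factor capture new partners. It makes a misleading pair-free control.

Similarly, apolipoprotein F leaves its lipoprotein carrier during months of frozen storage, so old plasma understates the bound amount. The mechanisms differ, but neither sample can be trusted to retain the composition it started with.

**Exercise**

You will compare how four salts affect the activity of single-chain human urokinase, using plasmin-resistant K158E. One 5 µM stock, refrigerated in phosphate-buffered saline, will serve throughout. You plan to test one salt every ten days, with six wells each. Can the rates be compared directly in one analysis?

**Solution**

The stock, like those samples, has time to shift between preparation and measurement. Here the emerging form is active two-chain enzyme, so later salts would falsely seem to stimulate the precursor. Extra wells cannot separate salt from age.

K158E remains cleavable after residue 158, apparently by urokinase itself, and can become about three times as active over a month at 4 °C. Test all four salts in every session. Keep the stock in 10 mM benzamidine, remove this inhibitor from one aliquot by size exclusion each time, and assay straight away. Before pooling sessions, confirm that a reference condition has stayed at its fresh rate.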